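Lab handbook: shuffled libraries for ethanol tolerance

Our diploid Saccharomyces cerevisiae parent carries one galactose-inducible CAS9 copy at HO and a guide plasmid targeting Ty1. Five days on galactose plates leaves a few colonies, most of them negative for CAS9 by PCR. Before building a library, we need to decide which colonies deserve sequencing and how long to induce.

Survivors of continuous cutting usually lack CAS9 yet carry alterations, probably because cutting itself removes the gene, halting further change.

1. Keep CAS9-negative colonies, because survivors average roughly three alterations, excluding aneuploidy.
2. Tally the event that removed CAS9 separately, because it was selected.
3. Induce future libraries for two to four hours, then switch to glucose. Most cells survive, whereas days of induction give similar alteration counts and require about a thousand times more cells.
4. Sequence a pilot batch, because these expectations rest on limited evidence.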